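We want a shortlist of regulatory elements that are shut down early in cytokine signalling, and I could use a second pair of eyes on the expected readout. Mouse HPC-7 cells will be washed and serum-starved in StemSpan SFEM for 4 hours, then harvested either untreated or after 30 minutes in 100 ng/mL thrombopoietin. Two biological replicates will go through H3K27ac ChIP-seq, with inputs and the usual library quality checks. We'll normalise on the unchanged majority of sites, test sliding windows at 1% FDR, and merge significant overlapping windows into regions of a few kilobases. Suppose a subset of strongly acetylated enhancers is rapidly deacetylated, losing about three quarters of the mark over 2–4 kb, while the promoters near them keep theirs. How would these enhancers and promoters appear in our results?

Let's imagine that our shortlist turns out wrong despite good libraries and agreeing replicates, and work backwards. One thing those checks cannot see is whether we lost the acetyl mark or the histone carrying it, since H3K27ac ChIP responds to both and input is a poor measure of occupancy. To explain this drop through occupancy alone, we would have to remove about three quarters of the histones across roughly 10 to 20 nucleosomes within 30 minutes. Remodelling usually affects a few nucleosomes around factor binding sites, and enhancers that shut down tend to regain them. Acetyl groups, by contrast, can turn over within minutes, so deacetylation is much the likelier source of such a broad loss.

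Next we ask whether the analysis could hide the change or spread it to promoters. Normalisation would mislead us if most sites moved together, but here only a subset changes. We also merge only significant overlapping windows, so an unchanged promoter stays outside the region unless it directly abuts the enhancer, where we would inspect the track. Strong starting signal and a fourfold drop give us good power even with two replicates.

We should therefore see these enhancers as significant regions of decreased H3K27ac, roughly 2–4 kb wide, with log2 fold changes near −2, slightly softened by background and at the edges. The nearby promoters should keep their peaks, sit near zero and generally go uncalled. The enhancers belong on our shortlist as candidates for early shutdown.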